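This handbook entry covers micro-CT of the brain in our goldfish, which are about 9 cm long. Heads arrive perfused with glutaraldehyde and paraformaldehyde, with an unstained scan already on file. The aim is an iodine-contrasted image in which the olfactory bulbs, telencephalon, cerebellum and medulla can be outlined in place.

1. Take out both lenses before the head touches iodine. In intact eyes they stain densely enough to harden the beam and can falsely darken adjacent brain, however good the baseline looks. Keep the tissue wet, slit the corneal margin, divide the suspensory ligament and accommodatory muscle, and lift gently.
2. Retain the eye cups, because this protects the optic nerves and brain.
3. Keep the skull shut, because refreshed stain gets there within days.
4. Stir at room temperature in 50 mL of 1% iodine and 2% potassium iodide (w/v) in water. Renew daily, since tissue depletes the bath, and provisionally allow four days.
5. Image your first head daily at fixed settings and register it to baseline. Examine the orbits yourself, as support for step 1 is limited.
6. Draw profiles across each region, avoiding ventricles. Finish when the slowest has sharp borders, strong contrast against the cavity and an interquartile range past its peak. Waiting longer risks overstaining the front.
7. Record regional widths, because unbuffered stain may shrink them by roughly a sixth.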